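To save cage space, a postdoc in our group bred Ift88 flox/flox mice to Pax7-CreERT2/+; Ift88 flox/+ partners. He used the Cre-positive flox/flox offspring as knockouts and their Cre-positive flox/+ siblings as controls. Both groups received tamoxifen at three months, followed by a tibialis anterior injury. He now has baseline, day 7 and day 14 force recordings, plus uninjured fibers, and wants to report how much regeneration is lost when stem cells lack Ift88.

Matching Cre and tamoxifen was sensible, but this cross supplies no Cre-positive mouse with two intact alleles. He has compared losing two copies with losing one. Because a single deletion can already reduce stem cell ciliation and muscle regeneration, his result may understate the full loss. If heterozygotes had half the knockout deficit, he would see only half the true effect.

He should label the existing result as knockout versus heterozygote and change the breeding. Two flox/+ parents, one carrying a single Cre allele, yield Cre-positive +/+ and Cre-positive flox/flox pups at one eighth each. He needs n ≈ 16(SD/difference)² per group for 80% power at 5% significance, and therefore about 8n pups. Both groups should receive tamoxifen, with force normalized to each animal's preinjury value. His Cre-negative siblings retain both copies but cannot control for Cre itself.

He should not simply rescale the old result, because the heterozygote deficit is poorly established and may vary among muscles. Keeping Cre-positive flox/+ pups from the new cross as their own group will let him measure it.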